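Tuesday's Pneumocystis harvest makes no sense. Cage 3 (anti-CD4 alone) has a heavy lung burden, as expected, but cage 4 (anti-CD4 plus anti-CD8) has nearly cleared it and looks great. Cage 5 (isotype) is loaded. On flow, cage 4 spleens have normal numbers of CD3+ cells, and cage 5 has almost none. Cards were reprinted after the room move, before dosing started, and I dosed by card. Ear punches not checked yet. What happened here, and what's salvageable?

Most likely, cage 5 got the depleting antibodies and cage 4 got isotype, or their labels were exchanged later. Lungs and spleens agree, so the biology looks fine. The reprint alone can't explain it, because dosing by card would still have made treatment match the card.

In order of likelihood:

1. The cards were swapped after dosing, perhaps at a cage change. Compare ear punches with records made during dosing, since older records can't distinguish this from a reprint error.
2. The antibody tubes were switched or mislabeled. Check your preparation notes, then test leftovers by incubating them with normal splenocytes and staining with anti-rat IgG. The cocktail will label T cells, and isotype won't.
3. The cages were transposed at harvest. Check collection order and tube labels against the carcasses, and look at any earlier bleeds.

Save carcasses, cards and antibody tubes now, and photograph the punches. Confirm that cage 3 lacks CD4 cells but retains CD8 cells, using noncompeting clones.

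Cage 3 is probably usable as it stands. If independent evidence establishes a clean swap, reassign cages 4 and 5 and document the correction. Otherwise, or if dosing may have switched midway, treat them as pilot data and repeat, because lung burden can't justify relabeling. Next time, record ear punch and antibody tube at every injection.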